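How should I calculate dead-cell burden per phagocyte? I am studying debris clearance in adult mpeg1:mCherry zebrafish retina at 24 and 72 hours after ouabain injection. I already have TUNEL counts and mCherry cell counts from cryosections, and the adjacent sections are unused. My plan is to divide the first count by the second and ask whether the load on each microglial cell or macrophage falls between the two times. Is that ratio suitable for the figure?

In freshly lesioned retina, many apparent macrophages lack mpeg1:mCherry, even though essentially all leukocytes in control retina express it. Your denominator would be too small, inflating the burden by an amount that may differ between times.

Stain adjacent sections for L-plastin and count all labelled cells with intact nuclei, regardless of mCherry, excluding engulfed nuclei. At both times, confirm that Mpx-positive neutrophils are rare and that H&E shows mainly vacuolated, debris-filled macrophages. Subtract neutrophils if necessary. Then divide TUNEL counts by this new count, with both expressed per 100 µm of retina.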